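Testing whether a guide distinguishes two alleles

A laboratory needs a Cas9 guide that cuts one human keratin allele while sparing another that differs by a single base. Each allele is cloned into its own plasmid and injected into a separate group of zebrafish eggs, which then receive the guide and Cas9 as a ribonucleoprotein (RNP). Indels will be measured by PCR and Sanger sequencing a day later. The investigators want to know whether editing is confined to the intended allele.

Separate the nuclei from the cytoplasm before extracting any DNA. Injected plasmid seems to persist mostly unedited in the cytoplasm, and in a whole-embryo lysate it dilutes the edited molecules. Real cutting of the second allele could then fall below detection and be mistaken for specificity.

Embryos should receive 10 pg of plasmid and, separately, about 3 fmol of RNP, double the amount for a chromosomal target. At 24 hours, twenty are dechorionated, rinsed and crushed on ice in 20 µL of isolation buffer (100 mM glycine, 125 mM NaCl, 5 mM MgCl₂, 20 mM HEPES, pH 7.6). The homogenate is pelleted at 10,000 × g. The pellet, taken up in 200 µL of buffer, is then sedimented twice at 5,000 × g through 200 µL cushions of 1 M sucrose in PBS. Each centrifugation lasts 8 minutes at 4°C. Proteinase K digestion and heat inactivation yield the PCR template.

Results are relative activities at matched doses, and a blank trace cannot exclude rare edits. Because validation is sparse, include a cloned zebrafish target with an established guide, and confirm that its plasmid and chromosomal copies are both edited.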